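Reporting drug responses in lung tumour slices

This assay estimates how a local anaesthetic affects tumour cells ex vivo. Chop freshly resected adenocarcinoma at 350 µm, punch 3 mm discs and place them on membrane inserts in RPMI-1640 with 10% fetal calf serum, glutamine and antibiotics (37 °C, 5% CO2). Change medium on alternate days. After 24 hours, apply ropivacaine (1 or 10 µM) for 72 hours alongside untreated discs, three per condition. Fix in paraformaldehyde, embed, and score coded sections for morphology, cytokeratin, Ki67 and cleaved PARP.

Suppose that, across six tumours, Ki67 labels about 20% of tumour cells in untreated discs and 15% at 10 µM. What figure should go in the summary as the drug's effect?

Slice culture was developed on tissues such as liver and brain, where neighbouring pieces can be closely matched. Lung adenocarcinoma is patchier, and adjacent discs can differ in stromal content and by more than five Ki67 points. However, counting only tumour cells deals with the stroma, and regional variation has no reason to favour one arm across eighteen discs each, provided allocation was mixed. It widens the interval without calling for a correction.

The method also relies on tissue staying viable, and tumour slices can develop oxygen gradients and drift in proliferation over four days. Your untreated discs share that history, and 20% labelling indicates a population that is still cycling. To create this difference, sectioning depth or tissue loss would have to differ systematically between arms, and nothing here suggests that. Morphology and cleaved PARP will show whether cell death accompanies the fall.

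Report a reduction of about 5 percentage points in the Ki67-positive tumour cell fraction, from 20% to 15%, or 25% in relative terms, after 72 hours at a nominal 10 µM against time-matched untreated discs. Give the confidence interval from the six paired tumour differences, and describe it as a change in Ki67 labelling, since growth rate wasn't measured.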